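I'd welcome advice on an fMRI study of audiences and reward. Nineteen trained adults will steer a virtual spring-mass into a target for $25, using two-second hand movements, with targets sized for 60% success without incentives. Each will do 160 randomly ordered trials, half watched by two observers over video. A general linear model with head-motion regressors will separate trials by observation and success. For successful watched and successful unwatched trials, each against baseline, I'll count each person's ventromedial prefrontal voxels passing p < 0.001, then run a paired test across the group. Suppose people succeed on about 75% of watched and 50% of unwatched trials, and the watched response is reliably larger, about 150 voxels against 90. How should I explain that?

From the participant's side, each trial brings a few seconds of anticipation and steering, followed by success or failure. Being watched could make success more rewarding, which is a reasonable thing to seek in ventromedial prefrontal cortex. But suppose that the cortex responds identically to every success. Over the session, it produces that response about 60 times while watched and only 40 times while unwatched.

That imbalance does not bias the estimated amplitude, but it does change its precision, and counting voxels above a threshold depends on both. With identical responses, watched t values will be larger by roughly the square root of 60/40, or 1.22. A voxel at t = 2.7 unwatched becomes about 3.3 watched, crossing the threshold near 3.1 with no change in biology.

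The effect is large enough to matter. As a rough illustration, a Gaussian-shaped patch of activation peaking at t = 5 would rise to about 6.1, and its volume above threshold would grow about 1.7-fold. The observed ratio of 150 to 90 is also about 1.7. The exact factor depends on the shape of the patch, but the imbalance could supply the whole difference. Because most participants share it, the paired test will find it reliably, and neither random ordering nor motion regressors will remove it.

The larger count is therefore best explained by the greater number of successful watched trials, and it is not evidence that an audience enhances the reward response. The supported finding is that people perform better when watched. To test the neural question, extract each person's watched-success minus unwatched-success beta estimate from an independently defined ventromedial prefrontal region and test those differences across the group. As a check, repeatedly subsample watched successes to match each person's unwatched number, modelling the leftover trials separately. The voxel gap will probably shrink greatly or vanish, and an audience effect should be claimed only if the amplitudes differ.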